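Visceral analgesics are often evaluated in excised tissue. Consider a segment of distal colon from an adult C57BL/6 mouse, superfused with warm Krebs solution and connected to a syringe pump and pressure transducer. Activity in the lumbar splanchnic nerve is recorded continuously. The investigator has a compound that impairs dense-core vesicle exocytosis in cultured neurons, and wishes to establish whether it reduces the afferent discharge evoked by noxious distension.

The natural first choice is the standard ramp, which reaches 80 mmHg in about 100 seconds. Although noxious, it is probably too brief to release much substance P, and even NK1 blockade leaves the response apparently intact. During prolonged distension to higher pressure, about a third of the response becomes peptide dependent.

To reveal this fraction, add atropine and nifedipine (10 µM each) and set the pump to 1 mL/h. Establish stability with two ramps to 40 mmHg, kept mild to limit premature release. Treat separate preparations with compound, vehicle or 10 µM aprepitant, continuing throughout one ramp to 120 mmHg. This should last approximately ten minutes, with the rate fixed after pilot runs.

The normalised response is 100 × (firing − resting firing) / (peak increase during the second reference ramp). Compare pressure-response curves and their areas, and confirm unchanged compliance. A null result is interpretable only when aprepitant inhibits.

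The method rests on sparse evidence, and the contributions of duration and pressure have not been separated. The final pressure also exceeds the physiological range.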